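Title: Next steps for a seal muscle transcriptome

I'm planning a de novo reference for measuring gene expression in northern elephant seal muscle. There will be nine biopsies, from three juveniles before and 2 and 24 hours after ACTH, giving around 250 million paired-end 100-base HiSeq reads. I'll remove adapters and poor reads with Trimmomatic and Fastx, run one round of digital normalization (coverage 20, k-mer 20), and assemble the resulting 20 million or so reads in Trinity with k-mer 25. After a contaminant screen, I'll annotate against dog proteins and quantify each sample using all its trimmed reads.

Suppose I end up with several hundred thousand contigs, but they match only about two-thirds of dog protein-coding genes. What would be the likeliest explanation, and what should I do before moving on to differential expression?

The first step that selects among genes is the biopsy itself. Dog has roughly 20,000 protein-coding genes, so two-thirds is about 13,000, a reasonable number to detect in deeply sequenced skeletal muscle. Genes restricted to brain, testis or embryos will be absent, and abundant contractile transcripts consume reads that might otherwise reveal rare ones. ACTH will alter expression without switching on most of the missing genes.

Trimming shortens reads as well as removing adapters, but ordinary settings will not erase thousands of genes. Digital normalization looks more drastic, since it discards over 90% of the reads. However, it discards a read only when its median k-mer coverage has already reached 20, so the loss falls on abundant transcripts while rare ones keep nearly all their reads. It can enrich errors and break some contigs at repeats or isoform junctions, particularly with Trinity using a longer k-mer. To explain the gap, it would have to eliminate thousands of well-covered genes entirely, which is implausible. Quantifying with all trimmed reads then preserves abundance information.

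The contaminant screen and dog annotation could also discard real seal sequence, but most proteins are well conserved between these carnivorans, so losses should be modest unless thresholds are extreme. The large contig count is normal for Trinity, reflecting isoforms, alleles, fragments, and intronic or noncoding sequence.

The likeliest explanation is therefore that muscle expresses only part of the genome, and the reference is suitable. Before proceeding, map each sample's full trimmed reads back, expecting roughly 80% or more to align, and confirm that core muscle, housekeeping and glucocorticoid-response genes are present and that missing genes mainly belong to other tissues. Then aggregate contigs to genes, filter low counts, and test time after ACTH with animal as a blocking factor. Reassembly is warranted only if those checks fail.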